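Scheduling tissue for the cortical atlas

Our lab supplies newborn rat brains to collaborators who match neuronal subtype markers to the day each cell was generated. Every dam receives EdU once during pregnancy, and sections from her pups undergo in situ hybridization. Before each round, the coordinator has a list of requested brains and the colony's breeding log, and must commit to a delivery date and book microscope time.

1. Set the dose at 25 mg/kg before promising anything. The 50 mg/kg familiar from BrdU work can reduce births when used for EdU, which is more toxic. A schedule built on the breeding log could then slip by a whole round of matings. At 10 to 25 mg/kg, litters change little and neurons remain easy to detect.

2. Assign several dams to each requested day from E12.5 to E17.5, taking the sperm-positive day as E0.5. Littermates are not independent replicates. Keep the dose low on late days too, because later injection is no assurance against loss.

3. Multiply the log's mean litter size by the fraction expected to remain, and call the result m. Use a fraction near one at our dose. Anything higher requires a pilot that records lost litters as zero, since omitting them inflates yield.

4. Book the fewest pregnant dams n for which n × m − 1.645 × s × √n reaches the number of brains requested, where s is the standard deviation of litter size. This gives about 95% assurance. For example, with m = 11 and s = 2.5, a request for 30 brains takes four dams.

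5. Perform the click reaction after hybridization. Incubate permeabilized 50 µm floating sections for 30 minutes in a fresh mixture made in this order: PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide. Troubleshoot faint signal here, because extra EdU may cost pups.

6. Confirm the delivery date only after the first batch is born, as the dose limit is approximate. Compare live counts with the log, and look for deep labeling after early injections and upper labeling after late ones. If well-stained litters are small, reduce toward 10 mg/kg before adding matings.

7. Tell recipients the limits. Full litters do not prove that labeled cells are undamaged, and these doses are not validated for mice, repeat injections or survival beyond birth.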